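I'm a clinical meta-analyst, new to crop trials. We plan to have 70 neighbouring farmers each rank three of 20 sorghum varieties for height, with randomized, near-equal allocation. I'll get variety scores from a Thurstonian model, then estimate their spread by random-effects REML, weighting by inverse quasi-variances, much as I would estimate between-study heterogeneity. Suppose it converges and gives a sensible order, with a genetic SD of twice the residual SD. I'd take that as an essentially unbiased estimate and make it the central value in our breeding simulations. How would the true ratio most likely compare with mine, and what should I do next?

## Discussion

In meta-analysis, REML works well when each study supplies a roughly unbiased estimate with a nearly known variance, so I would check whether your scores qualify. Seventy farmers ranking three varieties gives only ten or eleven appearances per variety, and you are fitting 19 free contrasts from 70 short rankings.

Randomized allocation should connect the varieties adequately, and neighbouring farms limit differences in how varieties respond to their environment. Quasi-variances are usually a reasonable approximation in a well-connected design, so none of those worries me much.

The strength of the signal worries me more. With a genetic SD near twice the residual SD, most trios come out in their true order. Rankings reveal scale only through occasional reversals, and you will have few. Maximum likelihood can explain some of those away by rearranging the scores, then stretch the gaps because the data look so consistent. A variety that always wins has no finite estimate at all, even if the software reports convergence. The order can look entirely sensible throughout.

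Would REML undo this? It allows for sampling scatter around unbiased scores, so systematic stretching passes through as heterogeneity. But do the stretched scores keep their weight? In meta-analysis, a study's variance mostly reflects its size. Here it depends on the score itself. Your tallest and shortest sorghums may never be upset in ten appearances, so their quasi-variances can dwarf even a large heterogeneity. They then get almost no weight, much as if you estimated heterogeneity after discarding the most discrepant studies on both sides.

That leaves two opposing biases, and their balance is suggested by limited experimental evidence rather than by deduction. At ratios around two or more with limited replication, the downweighting tends to prevail and the genetic SD is underestimated, although the order remains good. Your true ratio is most likely above two. How far above would be a guess, since there is no general correction factor.

I would not use two as the central value. Simulate your actual allocation at true ratios extending well above it, say from 1.5 to 5, convert to ranks and rerun both stages, retaining extreme varieties and recording failed fits. Carry forward every ratio that plausibly returns your estimate. If that range is too wide to use, report only the order until you have more farms. Practical guidance is about 30 per variety below a ratio of two, and possibly over 100 above it.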